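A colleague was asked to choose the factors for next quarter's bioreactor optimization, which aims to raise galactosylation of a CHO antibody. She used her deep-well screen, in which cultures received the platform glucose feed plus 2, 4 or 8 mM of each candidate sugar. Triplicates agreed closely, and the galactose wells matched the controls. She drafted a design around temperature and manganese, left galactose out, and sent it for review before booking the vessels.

The factor list is premature. Galactose can look inactive when added on top of full glucose, yet work when it replaces a substantial share of that glucose. Close triplicates cannot reveal this, because they all share one regimen. Record the result as "inactive as a bolus" and run another plate before booking.

If S is the usual mass of glucose per feed, give f × S of galactose and (1 − f) × S of glucose at every sugar feed from day 4. Test f at 0.10, 0.21, 0.42 and 0.83 against glucose alone. Follow residual glucose, viability and osmolality. If glucose runs out, lower f, since topping up changes the ratio. Manganese can remain a bolus.

If galactosylation rises usefully, carry the lowest effective fraction with acceptable titer into the pH-controlled vessels, where the effect may be larger.

Results differ between laboratories, and the benefit could come from dose or timing as well as from the ratio to glucose. Check by including wells given identical galactose amounts, on identical days, with full glucose.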